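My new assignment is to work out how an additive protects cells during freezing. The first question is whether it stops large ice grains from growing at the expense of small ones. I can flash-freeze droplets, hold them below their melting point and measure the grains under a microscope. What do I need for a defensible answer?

A quick "no effect on ice," based on additive in buffer, could discard a mechanism that operates in the actual suspension. Hyaluronate of about 136 kDa does nothing obvious alone, and neither do 8% sheep red cells, yet the combination makes grains some 40% smaller. That is where the effect is established. For my additive and cells, I have to measure it.

I need four groups: buffer, additive, cells, and additive with cells. Dose and cell density should match what we really freeze, and each group needs at least three independent preparations. After the same cold hold, I'll average the ten biggest grains in each field.

The comparison I mustn't skip is additive with cells against cells alone. Additive against buffer then tells me whether the cells matter. Since cells could obscure a difference, I also need a known inhibitor to work with and without them before I believe a negative.

If both pairs are flat, I'll turn to other mechanisms. If both shrink equally, cell-free assays will do. If the shrinkage comes mostly with cells, I'll keep inhibition on my list and use cells from then on.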